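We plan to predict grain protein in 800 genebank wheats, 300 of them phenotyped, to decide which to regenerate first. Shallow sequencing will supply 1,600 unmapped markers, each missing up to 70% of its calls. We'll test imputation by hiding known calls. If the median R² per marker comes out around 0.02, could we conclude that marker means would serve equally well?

Your test grades the inputs one at a time, while your decision rests on all of them combined. Wherever that is so, poor grades can conceal a useful total, probably because traces of information too slight to matter separately add up.

Here the inputs are imputed markers, and the total is the picture of relatedness that carries protein records over to untested accessions. Means draw poorly covered accessions toward the collection average. By adopting them on that score, you could lose accuracy and leave good material at the back of the queue.

So you could conclude only that single calls are recovered badly. In cereal panels, random forest and similar methods tend to beat means by most when gaps are plentiful, which is also when their R² is worst. Impute all 800 accessions together by random forest, without phenotypes, and leave the values unrounded. Then cross-validate protein prediction in the 300, using the same repeated folds for that matrix and a mean-filled one. The gain may be small or absent, so rank the collection with whichever predicts protein better.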